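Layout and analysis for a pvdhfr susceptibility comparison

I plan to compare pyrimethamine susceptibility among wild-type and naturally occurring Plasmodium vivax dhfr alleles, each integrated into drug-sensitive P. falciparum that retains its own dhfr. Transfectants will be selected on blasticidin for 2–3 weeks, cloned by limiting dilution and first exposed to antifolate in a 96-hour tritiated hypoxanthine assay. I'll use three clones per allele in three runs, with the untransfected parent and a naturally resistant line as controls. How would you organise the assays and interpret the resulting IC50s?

My first thought is whether making the lines could change the parasite's own pfdhfr. A resistance mutation or amplification would raise the IC50, but blasticidin inhibits translation and gives neither an advantage. With no antifolate exposure before the assay, such a change would have to arise by chance and dominate several clones of one allele, which is very unlikely. Blasticidin can select for reduced nutrient-channel activity, but pyrimethamine crosses membranes readily, so I would expect little effect there either.

Next I consider the retained falciparum enzyme. Because it is drug-sensitive, a resistant vivax enzyme will sustain growth once it is inhibited, so resistance should show clearly. It does set a floor, hiding any allele more sensitive than the host's. Expression of the added gene can also shift the IC50, so I would confirm comparable copy number and expression, although modest differences would only confuse closely ranked alleles.

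I would put all alleles and both controls in every run, spreading clones across plates and including the parent on each. I would use synchronised rings, without blasticidin, in one batch of low-folate, low-PABA medium, at a starting parasitaemia low enough for untreated cultures to keep growing for 96 hours. Duplicate threefold dilutions should span roughly 0.1 nM to 100 µM as solubility allows, with constant solvent, drug-free wells and uninfected red cells. After fitting four-parameter curves, I would compare log IC50s with run as a block and clone nested within allele, reporting unreached IC50s as lower bounds.

I would go ahead as planned and express each result as a fold change over the wild-type pvdhfr transfectant. That line should lie near the parent, with the resistant control far above both. A shift shared by an allele's clones can be credited to that allele, as a measure of relative resistance in this host rather than a clinical threshold for P. vivax.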